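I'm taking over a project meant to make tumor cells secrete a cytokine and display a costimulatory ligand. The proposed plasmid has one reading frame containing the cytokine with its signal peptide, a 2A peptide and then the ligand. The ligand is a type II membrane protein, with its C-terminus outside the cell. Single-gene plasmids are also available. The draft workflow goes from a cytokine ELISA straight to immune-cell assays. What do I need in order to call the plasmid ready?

I need to see the ligand on the cells. Sharing a reading frame doesn't guarantee that both proteins reach their destinations. In cultured B16-F10 mouse melanoma cells, mouse 4-1BBL placed behind single-chain IL-12 and T2A gives almost no surface staining, yet IL-12 is secreted well. I can't assume that other ligands or cells do the same, but if mine do, the ELISA will approve a plasmid that delivers half of what we want.

1. I'll use the cells intended for the project and transfect three conditions: the linked plasmid, the two single-gene plasmids together and a negative control.

2. I'll keep total DNA equal, starting with 600 ng per well seeded with 10,000 cells.

3. At 48 hours, I'll collect the medium for the cytokine ELISA and stain the cells for the ligand by flow cytometry. They must stay intact, because only surface protein counts. This is the measurement the draft lacks.

4. If both products are within about twofold of the separate plasmids, I'll keep the order and test function in an immune-cell co-culture.

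5. If both are low, I'll troubleshoot transfection before touching the design.

6. If only the ligand is lost, I'll try it at the front, with its anchor, no added signal peptide and no stop codon. The 2A peptide will follow, then the cytokine with its signal peptide and the final stop. I'll retest both expression and function, keeping separate plasmids as my fallback.

For mouse 4-1BBL and IL-12 in B16-F10, that reversal brings the ligand-positive share back to roughly the separate-plasmid level, though interferon-gamma in spleen-cell co-culture remains around sixfold lower. So I'll judge staining and function separately, and I won't throw out a construct on co-culture alone.

I'm booking the cytometer for the same day as the first ELISA.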